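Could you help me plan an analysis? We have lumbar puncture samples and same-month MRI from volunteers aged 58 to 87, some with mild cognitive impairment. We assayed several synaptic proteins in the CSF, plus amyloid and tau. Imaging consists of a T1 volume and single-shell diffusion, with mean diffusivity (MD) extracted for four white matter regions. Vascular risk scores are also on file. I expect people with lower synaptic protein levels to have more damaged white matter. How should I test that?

Most people would first mask out voxels with low fractional anisotropy, regress MD on each protein, and add white matter volume to cover atrophy. A misleading association can survive all of that. Enlarged ventricles may dilute CSF proteins, and they can also inflate MD, since CSF diffusivity is roughly four times that of white matter and even slight mixing within a voxel counts. The outcome is low protein with high MD, exactly what you expect from biology. Amyloid, tau and vascular covariates do not exclude it either.

Work through these steps, of which the third matters most.

1. Obtain total ventricular volume and intracranial volume from each T1 image.
2. Fit ventricular volume ~ intracranial volume. Divide the residuals by their standard deviation to get V, and see how V relates to each protein and each region's MD.
3. Fit MD ~ protein + age + sex + your other covariates. Then fit it again with V added, in exactly the same volunteers. Do this for every protein in every region, because some may be far more sensitive than others.
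4. Present the two protein coefficients with confidence intervals, and calculate attenuation as 1 − (coefficient with V / coefficient without V). Judge the change in size, since a lost significant result may only mean poorer precision.
5. Rerun the models without the impaired volunteers to see which findings depend on them.

Where a coefficient holds, report an association independent of ventricular size. Where it falls substantially, say that you cannot separate it from ventricular enlargement. If you cannot obtain V, list dilution and partial volume as untested explanations.

A fall does not prove artifact, because ventricles also expand with true neurodegeneration. The evidence behind this check is thin and does not settle the mechanism. You can probe contamination by eroding your masks, and dilution by normalizing to a reference protein, but treat both as exploratory.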